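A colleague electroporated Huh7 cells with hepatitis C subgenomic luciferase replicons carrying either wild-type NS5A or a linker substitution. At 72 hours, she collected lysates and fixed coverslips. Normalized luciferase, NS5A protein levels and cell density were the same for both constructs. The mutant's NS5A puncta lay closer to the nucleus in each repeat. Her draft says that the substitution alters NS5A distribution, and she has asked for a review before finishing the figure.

Keep the direct comparison with wild type and finish the figure. Extra controls become necessary when a mutant replicates poorly, because having less viral RNA and protein might itself change the staining. Such a mutant needs imaging beside unrelated mutants that are equally impaired. Hers matches wild type in replication and protein level at the time of fixation, so there is no deficit to control for.

She should select NS5A-positive cells at random and measure the shortest distance from every punctum to the nuclear outline. She should then summarize those distances per cell and compare the constructs across independent electroporations. Punctum counts belong in a separate panel, since abundance and position can change independently. A plasmid experiment is unnecessary for this claim, which already rests on replicating cells.

Her sentence can stand, with the cell line and time point added. Localization findings for NS5A vary among laboratories, so she should plot each repeat separately to check the consistency of the shift, and test it again before extending the claim to another system.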